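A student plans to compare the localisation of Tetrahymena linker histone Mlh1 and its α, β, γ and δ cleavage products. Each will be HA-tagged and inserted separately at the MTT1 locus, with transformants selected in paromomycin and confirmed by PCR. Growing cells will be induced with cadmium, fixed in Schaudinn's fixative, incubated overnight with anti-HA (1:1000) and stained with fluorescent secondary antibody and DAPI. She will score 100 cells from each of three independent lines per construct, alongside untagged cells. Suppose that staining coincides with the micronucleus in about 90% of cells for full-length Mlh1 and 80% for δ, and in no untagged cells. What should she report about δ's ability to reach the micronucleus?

Cadmium does more than switch on MTT1: it stresses cells and can drive expression above native levels. Excess δ might bind DNA indiscriminately, but that should also label the much larger macronucleus, so it would poorly explain selective micronuclear staining. Conversely, δ could be scarcer than full-length Mlh1, or its HA tag less accessible. That would matter for an absent signal, but here it could only hide additional positives, perhaps explaining the ten-point gap.

Schaudinn's mercuric chloride and alcohol precipitate proteins and can extract soluble material, making bound protein look more exclusively nuclear. They are unlikely to move δ into the micronucleus in four cells out of five. The blank untagged cells also argue against fixative fluorescence, DAPI bleed-through or antibody sticking to dense chromatin overnight. The short HA tag is not a localisation signal, and paromomycin merely selects the lines.

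She should report that HA-tagged δ, expressed separately from the rest of the precursor, reaches the micronucleus in about 80% of induced growing cells. She should not interpret 80% versus 90% as poorer import, or claim that δ has its own import signal, since entry with a partner, or diffusion followed by retention, could give the same picture.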